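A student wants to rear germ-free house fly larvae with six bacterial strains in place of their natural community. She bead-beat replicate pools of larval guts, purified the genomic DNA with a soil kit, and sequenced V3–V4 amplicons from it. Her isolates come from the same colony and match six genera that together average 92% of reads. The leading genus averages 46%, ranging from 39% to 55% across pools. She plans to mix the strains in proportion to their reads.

**1. What must she confirm first, and does her plan pass?**

She must confirm which molecule was sequenced. An inoculum is mixed by cell number, whereas reads from reverse-transcribed RNA also reflect rRNA per cell, which varies with taxon and growth state. An RNA survey can exaggerate the leader or put another taxon first, and the resulting mixture can be worse for larvae than no bacteria. Her libraries came from genomic DNA, so that problem does not arise. She should go ahead with the table she has.

**2. How does she turn the table into an inoculum?**

She divides each genus's mean relative abundance by the sum for all six. The leader gets 46/92, or 50%. A share far above the surveyed range would call for more members, but hers lies within it.

She sets the total dose from plate counts of the larvae's natural feeding substrate. She then grows the strains separately, adjusts them to equal viable density in nutrient-free buffer, and combines volumes according to their shares. Each millilitre of the mixture given to sterilized eggs will contain 500 microlitres of the leading strain's suspension.

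**3. How will she know that it works?**

She compares survival and weight with natural-community and germ-free controls, counting each dish as one replicate. Survival below the germ-free level would indicate harm, which normal egg hatch cannot rule out. She also cultures survivors' guts to check composition, since inoculated proportions can persist. If the larvae do poorly, she tries less of the leading strain before replacing any isolate.

These checks belong to any new recipe. DNA still carries copy-number and dead-cell biases, and the evidence for it as a default is limited and mixed between labs, so her own controls decide whether it suits house flies.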